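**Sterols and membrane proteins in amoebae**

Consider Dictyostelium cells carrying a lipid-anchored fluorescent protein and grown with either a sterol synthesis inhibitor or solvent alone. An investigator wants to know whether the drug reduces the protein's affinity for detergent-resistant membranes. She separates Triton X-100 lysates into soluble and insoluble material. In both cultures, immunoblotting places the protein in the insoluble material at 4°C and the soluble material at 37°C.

Calling the drug ineffective would confuse an insensitive assay with an absent effect. Cold extraction spares even fragile associations, and warm extraction disrupts even stable ones. Differences in strength show best between these limits.

The essential step is therefore to calibrate a third temperature on solvent-treated cells. A series such as 12, 16, 20 and 24°C is reasonable, but the suggested starting value of 20°C is not well established across species. Select the point at which protein first enters the supernatant, and settle the incubation time before examining treated cells.

Extract both groups at all three temperatures, with buffer equilibrated beforehand. Use a regulated block, since slight drift near the transition can alter the outcome. Blot equal proportions of each fraction, correct for background, and compare intermediate-temperature pellet/soluble ratios by Welch's t-test across at least three biological replicates. Cytosolic GFP should remain soluble throughout.

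A decrease confined to the middle temperature signifies weaker association. It neither identifies the cause nor proves that rafts have changed in living amoebae, and microscopy should confirm that the protein still reaches the membrane.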